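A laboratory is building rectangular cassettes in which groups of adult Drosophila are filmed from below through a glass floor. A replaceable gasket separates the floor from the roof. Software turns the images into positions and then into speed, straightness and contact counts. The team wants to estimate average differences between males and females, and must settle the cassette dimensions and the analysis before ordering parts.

Choose a gasket that leaves 3 mm of internal height, even if a thinner one tracks more cleanly. The reason follows from what the camera records.

Write each sex's measured mean as M = B + C(h), where B is its unconfined behaviour and C(h) is the change caused by a roof at height h. Subtracting males from females gives

Mf − Mm = (Bf − Bm) + [Cf(h) − Cm(h)].

Identical cassettes cancel the final bracket only if both sexes respond equally. Female locomotion responds more to a low roof, probably owing to body size, and replication cannot remove that bias.

Now consider what thin gaskets prevent. Mean speed in a frame is (v1 + … + vn) / n, and exchanging labels only reorders the sum. Apart from errors around the exchange, the mean survives. Therefore, load one sex, genotype and treatment per cassette and treat each video average as one observation. Metrics that depend on track history are less protected, so check them against a few corrected videos. Mixed groups and individual analyses still need correction.

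An overall mean also blends edge and centre, allowing one to dilute changes in the other. Report both, dividing them where the occupancy peak at the wall ends. Fix fly number and supply even visible light, since both affect M too.

Finally, C(3 mm) is not known to be zero, and the guidance comes from one strain in circular arenas. To check your cassette, or justify another height, run independent groups at two heights. Subtraction removes B, giving

d = (mean under lower roof − mean under higher roof) / the larger standard deviation.

Regress female d on male d across locomotor metrics, then across social metrics. Slopes far from one suggest unequal responses. Inspect d as well, particularly for straightness and central movement, reading magnitudes of 0.2 as small and 0.8 as large.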